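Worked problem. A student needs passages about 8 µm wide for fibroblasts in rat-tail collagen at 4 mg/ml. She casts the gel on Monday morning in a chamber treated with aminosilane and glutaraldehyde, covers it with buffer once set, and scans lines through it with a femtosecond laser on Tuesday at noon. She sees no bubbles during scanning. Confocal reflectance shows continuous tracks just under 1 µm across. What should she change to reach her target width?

The final width of a laser-written channel depends on whether a bubble opens the collagen and whether the gel holds that shape after the gas has gone. Freshly set collagen fails the second requirement. Its channels close as the bubbles collapse, and the remedy is to keep the gel hydrated for about 24 hours before writing.

This student cast on Monday and wrote on Tuesday, so her gel has already had that time. Moreover, she saw no bubbles, and tracks of 0.5–1 µm are typical of exposure below the cavitation threshold. The ordinary reading is correct: she needs a higher dose. She should keep her casting schedule and proceed as follows.

1. Choose a spare region of day-old gel at the intended working depth.
2. Write test lines at increasing doses. With fixed optics, dose is proportional to power divided by scan speed, so halving the speed doubles it. Cavitation may begin around 2 × 10⁵ J/cm², but she must locate the threshold on her own instrument. Above it, she can expect lumens of roughly 8–10 µm.
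3. Let all the gas disappear, which can take two hours, and measure cross-sections by confocal reflectance. Select the dose that leaves a lumen near 8 µm.
4. Repeat the calibration for any other layers, since deeper horizontal channels come out narrower.
5. Write the final pattern, allow it to clear, and check its width. Perfuse fluorescent beads of about 0.5 µm to establish that each passage is continuous.
6. Add the fibroblasts only after the bead test, because cells obstruct the flow. Widen later channels slightly if entry is poor, bearing in mind that at 12 µm several cells may enter together.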